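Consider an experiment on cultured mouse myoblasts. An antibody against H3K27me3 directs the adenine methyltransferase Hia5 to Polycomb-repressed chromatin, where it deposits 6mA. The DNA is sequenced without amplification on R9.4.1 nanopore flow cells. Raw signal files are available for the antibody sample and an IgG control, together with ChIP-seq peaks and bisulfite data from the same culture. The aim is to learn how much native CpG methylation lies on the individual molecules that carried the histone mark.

The most consequential decision is which program calls the CpGs. Megalodon's all-context model looks suitable because it reports both modifications, but it loses much of its CpG accuracy on DNA rich in 6mA. Methylated adenines shift the current around neighbouring CpGs, possibly into patterns unfamiliar to its neural network. The hidden Markov model callers Nanopolish and nanoHiMe remain accurate, even though Nanopolish does not model 6mA. Each mark should therefore be called separately.

1. Basecall with Guppy's standard high-accuracy model and align to the mouse genome with minimap2.
2. Run `nanopolish index` followed by `nanopolish call-methylation`, or use nanoHiMe. The score is a log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. Classify CpGs as methylated at LLR ≥ 1.5 and unmethylated at LLR ≤ −1.5. Leave intermediate scores out of methylation fractions. Closely spaced CpGs receive one shared call.
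4. Call 6mA with nanoHiMe in windows of about 50 bp, since shorter ones are less accurate. This does not resolve individual adenines. Averaging Megalodon's adenine probabilities per window is a workable alternative.
5. Try a range of 6mA thresholds, taking a nanoHiMe LLR of 32 as a stringent start. At each, compare the fraction of positive windows within peaks between antibody and IgG samples, and balance that ratio against sensitivity.
6. Merge the calls by read identifier and position.

Finally, compare the CpG fractions with bisulfite values separately inside and outside H3K27me3 domains. Errors confined to labelled DNA can vanish in a genome-wide summary. Calculate mean signed differences as well as correlations, because the direction of any bias cannot be assumed.

The supporting evidence is limited and does not extend to R10, Dorado, Remora or CpG-specific neural models. To assess another caller, sequence amplified DNA left untreated or treated with M.SssI, Hia5 or both, and compare CpG accuracy with and without 6mA.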